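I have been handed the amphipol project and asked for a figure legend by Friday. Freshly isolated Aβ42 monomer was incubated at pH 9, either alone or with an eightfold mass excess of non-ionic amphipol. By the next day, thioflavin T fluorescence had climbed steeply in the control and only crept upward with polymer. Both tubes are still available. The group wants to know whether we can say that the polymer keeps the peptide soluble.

What would that claim need? Fluorescence depends on fibril mass and on dye access, and I have not separated the two. Our polymer met the peptide as monomer, so abundant fibrils could lie behind that small rise, possibly coated with polymer that blocks the dye. Had we trapped oligomers already formed in detergent, I would expect no fibrils, yet the trace would look much the same.

So I need to see the samples. I will dilute both to about 15 μM at the same time point, adsorb them for one minute on glow-discharged carbon grids, stain with 0.75% uranyl formate, and compare several fields by electron microscopy. Polymer alone gets a grid too, since its roughly 5 nm spheres could pass for oligomers.

Plentiful fibrils would mean that the dye is under-reporting. If there are none, I will identify the soluble species by size exclusion chromatography and limited proteolysis. Coating is unproven, so I should not state it as fact. For now, my legend will say only that fluorescence was reduced.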